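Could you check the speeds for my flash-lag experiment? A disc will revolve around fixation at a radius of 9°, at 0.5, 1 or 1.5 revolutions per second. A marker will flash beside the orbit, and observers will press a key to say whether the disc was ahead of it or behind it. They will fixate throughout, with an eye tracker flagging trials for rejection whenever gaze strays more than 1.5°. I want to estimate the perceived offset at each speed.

Your speeds can stay. The eye movement problem with displays like this arises when people make saccades to the revolving object and their landing points are the measure. Those saccades end inside the orbit, even well below the attentional tracking limit of about 2 revolutions per second. That kind of experiment calls for piloting a ceiling near 20°/s against stationary trials.

Your observers answer with a key, and the tracker only decides whether they held fixation. No landing point enters the estimate, so saccadic undershoot cannot affect the judgments you analyse. Slowing the disc would needlessly remove the speed range you want to study.

Calibrate the tracker, interleave the three speeds, and vary the marker's offset on both sides of the disc. Reject trials with broken fixation using your planned window. For each observer and speed, fit a psychometric function to the proportion of "ahead" responses, and take its 50% point as the offset at which disc and marker look aligned. Run all three speeds as planned.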